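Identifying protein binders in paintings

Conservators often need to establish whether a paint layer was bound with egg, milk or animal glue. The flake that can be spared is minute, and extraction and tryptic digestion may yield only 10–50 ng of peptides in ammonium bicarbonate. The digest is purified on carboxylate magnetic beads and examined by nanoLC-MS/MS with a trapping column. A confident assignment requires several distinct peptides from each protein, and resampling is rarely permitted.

Such digests should be supplemented with 0.01–0.1% polyethylene glycol (PEG) before bead purification. Unprotected samples lose peptides, whereas the polymer can turn that deficit into a net gain, especially for hydrophobic species.

The stock is a 2% aqueous solution made up equally of PEG 200, 400, 600, 3000, 4000 and 8000. For the upper dose, 0.75 µL is combined with 14.25 µL digest. Beads (6 µL at 50 µg/µL) and acetonitrile (399 µL) follow. After 5 minutes of binding, the beads are captured, rinsed twice with 500 µL acetonitrile and extracted twice with 54 µL of 2% acetonitrile. The extract is centrifuged, concentrated and acidified, and is injected from a vial containing 0.001% PEG 20,000.

SDS should not take the place of PEG. Its acceptable level declines from about 5% at 250 ng to about 0.1% at 10 ng, where 1% sacrifices some three quarters of identifications.

Performance with paint is unproven, as is use without a trap. Before committing an original, the analyst should process mock-up digests with and without PEG and compare peptide counts and peak widths.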